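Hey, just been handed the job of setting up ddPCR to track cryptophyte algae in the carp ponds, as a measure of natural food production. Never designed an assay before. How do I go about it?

Start by finding out which cryptophytes live in your ponds, then adapt a published probe assay if one covers them. Sequence 18S from a dozen samples across ponds and seasons. This matters because broad cryptophyte assays can also pick up non-photosynthetic relatives, such as Goniomonas and CRY1, which would inflate your algal estimate.

Excluding those two may not be enough, as other colourless cryptophytes can apparently pass for photosynthetic genera by 18S. To check your ponds, fix water from the same samples and have cells labelled by CARD-FISH (general cryptophyte and CRY1 probes) and scored for chloroplast fluorescence. If colourless cells outside the excluded lineages are common, track the algae by microscopy or report the ddPCR as pigmented and colourless cryptophytes combined.

- If you need your own design, align your sequences with PR2 references and non-targets. Aim for a 70 to 150 bp product, primers melting near 60 °C and a FAM probe 5 to 10 °C higher. Put non-target mismatches near the primers' 3′ ends and check with Primer-BLAST. Target nuclear 18S, as cryptophytes also carry a distinct nucleomorph version.
- Pool water from several spots per pond at a consistent time of day. Filter 50 to 250 mL onto roughly 1 µm polycarbonate, record the volume and freeze. Extract with an inhibitor-removal kit, adding a known foreign DNA spike to track recovery.
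- On a Bio-Rad system, start with 900 nM primers, 250 nM probe and 40 cycles. Run a 55 to 65 °C annealing gradient and choose the cleanest droplet separation.
- Test a Cryptomonas culture, non-target algae and blanks, then sequence some pond amplicons to confirm specificity. Include positive and no-template controls on every plate, and require at least 10,000 droplets per well.
- Try 1:10, 1:100 and 1:1,000 dilutions first, because multicopy 18S easily saturates the droplets.

Report copies per litre, and compare against microscope biovolume of chloroplast-bearing cryptophytes in about 20 Lugol's-fixed samples, since copies per cell vary between species. The pigmented share can shift seasonally, so don't assume one conversion factor holds. Weekly sampling through the growing season is a sensible start.

Before ordering anything, agree what the number is for. It measures standing stock rather than production, and cryptophytes feed carp mostly through zooplankton, so a low value can mean heavy grazing by plentiful Daphnia. Pair it with zooplankton biomass and chlorophyll. With only a few ponds, microscopy alone may be cheaper.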